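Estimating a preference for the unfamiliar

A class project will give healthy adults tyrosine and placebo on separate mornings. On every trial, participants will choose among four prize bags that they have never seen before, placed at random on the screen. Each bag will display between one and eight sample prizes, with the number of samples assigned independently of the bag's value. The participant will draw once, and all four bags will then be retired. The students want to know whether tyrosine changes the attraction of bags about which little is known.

Favouring less-known options is called directed exploration, and its estimate sometimes depends on how a model treats repeated choices. In healthy adults returning to four options with drifting rewards, tyrosine's estimated effect is near zero when the model gives a bonus only to the previous choice. It becomes a borderline decrease under a better-fitting model that keeps a fading record of all past choices.

Here, however, each bag appears once and its position is random. No bag has a history of being chosen, and a favourite screen location bears no systematic relation to how well a bag is known. The ordinary choice model is therefore appropriate.

1. For each bag, calculate the expected reward μ from the average of its displayed prizes. No reward estimate needs to carry over between trials.

2. Define its uncertainty as U = 1/√n, where n is the number of prizes displayed. A bag showing one prize then counts as twice as uncertain as a bag showing four.

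3. Give each bag the weight exp[β(μ + φU)], and divide by the sum of the four weights to obtain its choice probability. The parameter β measures choice consistency. The parameter φ measures directed exploration, with positive values indicating attraction to poorly known bags.

4. Fit both mornings together in a hierarchical model, which draws each participant's parameters from a group distribution. Write each tyrosine parameter as its placebo value plus a shift. Allow shifts in both β and φ, so that a change in consistency has its own term.

5. Read the treatment effect from the group shift in φ. A negative shift means that less-known bags are less attractive under tyrosine.

Use this single model, and report the shift with its uncertainty interval.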